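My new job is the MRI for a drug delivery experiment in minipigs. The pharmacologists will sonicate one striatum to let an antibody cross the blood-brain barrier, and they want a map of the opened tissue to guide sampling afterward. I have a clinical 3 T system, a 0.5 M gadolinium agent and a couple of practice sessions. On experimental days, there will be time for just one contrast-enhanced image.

What could send them to the wrong tissue? With MPRAGE, I might overlook a dim patch amid the gray-white contrast. FLASH would calm the background, but I could then label a vessel full of contrast agent as an opening. So I need dark blood as well, which points to T1-SPACE. This 3D variable-flip-angle turbo spin echo loses signal from flowing blood and keeps it from stationary, enhancing tissue.

I'll load the T1 preset and enter TR 700 ms and TE roughly 6.4 ms, trying 0.5 mm voxels with coverage sized for a pig's head. MPRAGE goes first, for registration. Then I'll inject 0.2 mL/kg, keeping the timing identical between animals. I'll mark enhancement all along the beam, using three planes and the untreated side to weed out slow veins and choroid plexus.

The macaque evidence is thin and labs disagree, so I can't assume this transfers to pigs. In practice sessions I'll also run gradient echo, reverse the order the second time, and compare contrast-to-noise. My map will show where gadolinium leaked, but it won't measure permeability.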